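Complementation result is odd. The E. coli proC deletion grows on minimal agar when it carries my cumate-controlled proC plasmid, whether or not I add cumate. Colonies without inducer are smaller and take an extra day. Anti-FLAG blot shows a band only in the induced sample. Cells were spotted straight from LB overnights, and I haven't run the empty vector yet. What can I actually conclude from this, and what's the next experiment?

Most likely, leaky expression makes enough ProC for slow growth. Very little enzyme is needed, so a blank blot is compatible with that. For now, you can conclude that cumate induces the protein and improves growth, but uninduced rescue is unproven because proline carried over from LB, or an incorrect strain, could also explain it.

Next, wash cells twice in minimal salts, match ODs and spot tenfold dilutions of the proC strain, empty-vector mutant and wild type. Use minimal agar alone, with cumate, and with about 1 mM proline, then restreak single colonies.

Sustained uninduced growth only with proC confirms leak and complementation. If washing abolishes it, it was carryover. If the empty vector grows too, check the deletion by PCR and remake the medium. For cumate-dependent growth, weaken the RBS or lower the copy number. If your repressor is Marionette's CymR^AM, restoring Ser110 and Ala171 also cuts leak, at least on pBBR1, though you may still need single-copy integration.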